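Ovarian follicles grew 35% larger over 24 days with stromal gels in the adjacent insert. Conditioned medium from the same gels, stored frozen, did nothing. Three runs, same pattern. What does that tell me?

Either the effect needs contact, or frozen medium misses something soluble. Over three weeks, stromal cells can reach a neighbouring standing insert, even with 0.4 µm membranes, and could support the follicles or add to their measured size. This varies between labs, so check first: use stably fluorescent stroma, since it resembles follicle outgrowth, and inspect the follicles and well floor weekly. If cells cross, repeat with hanging inserts and recheck.

Otherwise, the gels most likely supply something short-lived that is used up between feeds or lost on freezing. Alternatively, the stroma only makes it when follicles signal to it, or helps by removing something inhibitory.

Compare co-culture with fresh, filtered conditioned medium transferred daily, the same medium frozen and thawed, and fresh, filtered medium from co-cultures. Include a cell-free gel control, match feeding schedules, and mix conditioned media 1:1 with new medium, since nutrient depletion can mask a benefit.

If freezing removes activity, use fresh medium or try single-use, low-binding aliquots with 0.1% BSA. If only co-culture medium works, suspect two-way signalling. If none works and no cells cross, continuous exposure probably matters, so keep the inserts.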